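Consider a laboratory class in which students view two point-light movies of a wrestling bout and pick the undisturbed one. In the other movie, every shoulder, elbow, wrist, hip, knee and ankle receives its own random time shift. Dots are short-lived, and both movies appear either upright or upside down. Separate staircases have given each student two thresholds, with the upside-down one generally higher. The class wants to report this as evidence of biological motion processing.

When would we distrust such a comparison? Trouble arises when each limb is shifted as a unit. The foil then keeps its intact limbs, probably still looks human, and can yield equal thresholds in both orientations even though observers perceive bodies. Here, however, every joint has its own shift, so the limbs are already disrupted internally. We can proceed as usual. Divide each student's inverted threshold by the upright one, and summarize the ratios with a confidence interval. A ratio reliably above one is an inversion cost and supports the class's reading.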